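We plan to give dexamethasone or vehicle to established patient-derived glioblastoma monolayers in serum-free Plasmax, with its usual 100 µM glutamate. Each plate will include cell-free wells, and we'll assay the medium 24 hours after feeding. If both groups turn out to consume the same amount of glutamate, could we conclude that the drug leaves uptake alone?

Evaporation is the usual objection, but your cell-free wells cover that. My concern is that you are judging speed from a single finishing point. When the faster process has to stop, the slower one can draw level. On cut Arabidopsis stems, a dominant branch sometimes halts, for unknown reasons, and its suppressed neighbour catches up, so their final lengths conceal strong competition.

Your faster group would halt when its glutamate ran out, and you could dismiss a real drug effect.

So no, you couldn't. Such cultures can empty the medium of glutamate within about 3 hours and go nearly without for the other 21. Equal totals may just reflect equal supplies. Not every lab sees this, so test it by sampling both groups at 0, 0.5, 1, 2, 3, 6 and 24 hours. Compare the early linear slopes, corrected for cell-free changes and normalised to protein.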